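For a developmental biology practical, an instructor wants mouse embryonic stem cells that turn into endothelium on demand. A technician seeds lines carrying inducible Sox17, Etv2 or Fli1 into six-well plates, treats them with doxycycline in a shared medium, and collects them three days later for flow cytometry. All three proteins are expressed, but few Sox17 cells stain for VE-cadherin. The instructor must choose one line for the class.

**1. Does the staining establish that Sox17 is the wrong choice?**

No. It describes Sox17 in unpassaged cells in one medium. Giving every factor the same conditions seems fair, but their needs differ. In human pluripotent cells, a sparse passage on day 2 can take SOX17 from almost no VE-cadherin to roughly two cells in five, without longer induction or extra growth factor. For ETV2, replacing LaSR basal with plain DMEM/F12 can give about three times the conversion. Effects this large can reorder a shortlist.

**2. What should the technician do before anyone chooses?**

Cross base medium with passaging for all three lines. Compare the current medium with LaSR basal, mTeSR and plain DMEM/F12, holding prior maintenance and added growth factors constant. Start at about 10% confluence, with a near-confluent comparison.

On day 2, use Accutase to move half the cultures onto laminin-511 fragment at about 18,000 cells/cm², supplying 5 µM Y-27632 and doxycycline. Bracket that density with higher and lower ones. Retain undisturbed and uninduced wells, and stain everything on the same day for VE-cadherin, CD34 and CD31, reading each separately. Then adjust doxycycline dose and compare three, four and five days of induction.

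These are human settings, and support for replating comes largely from one SOX17 line. The paired wells will show whether it helps mouse cells.

**3. How should the new results decide the matter?**

Compare the factors under their respective best conditions, checking that higher percentages also mean more cells:

Yield per starting cell = (positive fraction × cells harvested) ÷ (fraction of suspension replated × starting cells).

Use a replated fraction of one for undisturbed wells. Confirm the leader in an independent line and check endothelial function, for example by acetylated LDL uptake. Sox17 can be dismissed if it remains low throughout despite confirmed expression.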